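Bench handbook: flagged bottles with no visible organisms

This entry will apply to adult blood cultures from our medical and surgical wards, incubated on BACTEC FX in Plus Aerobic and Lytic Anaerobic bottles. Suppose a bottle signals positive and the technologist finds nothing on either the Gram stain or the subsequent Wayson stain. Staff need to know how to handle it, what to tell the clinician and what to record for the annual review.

1. Subculture the bottle promptly, using media that support yeasts as well as bacteria. Most of these cultures are sterile, but about one in eight yields an organism.

2. Return the bottle to the instrument, so that incubation and monitoring continue.

3. Tell the clinician that two negative smears do not exclude candidemia. In this system, roughly half the isolates recovered are yeasts, nearly all Candida albicans. About a third are Gram-positive cocci, and coagulase-negative staphylococci are rare.

4. Do not predict growth from our overall isolate list. The stains together miss at least a tenth of C. albicans but only about a hundredth or less of Staphylococcus aureus, a gap that outweighs prevalence. C. glabrata and C. parapsilosis are rarely missed.

5. Record each stain result separately. Wayson reveals most Gram-negative bacteria overlooked on Gram stain, about half the Gram-positive cocci and only a fifth of the yeasts, and a combined result hides this.

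6. Review at least a year of flagged cultures. For each species, count isolates seen on Gram (G), only on Wayson (W) and on neither (M). The Gram miss rate is (W + M) / (G + W + M), and the miss rate after both stains is M / (G + W + M). These are needed because overall sensitivity looks high even when one species is often missed.

7. Compare each species' share of double misses with its share of all positives, since our proportions may differ from those elsewhere. Repeat this once per patient episode, because persistent candidemia could inflate the yeast count.

8. If C. albicans is over-represented across patients, try acridine orange first. It requires a fluorescence microscope and may detect more yeasts.

9. Until the review supplies our own figures, put C. albicans ahead of staphylococci when advising on what may grow.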